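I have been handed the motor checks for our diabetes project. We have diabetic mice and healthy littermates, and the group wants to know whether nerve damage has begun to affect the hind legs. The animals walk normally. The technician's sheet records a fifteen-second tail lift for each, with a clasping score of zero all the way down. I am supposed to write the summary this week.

So far I can only write "no clasping within 15 seconds". Any damage here is probably slight, and a mouse with slight neuropathy can hold its legs apart for a minute or two before they drift together. Most healthy mice keep them apart for six minutes. Our lifts ended long before I would expect a difference, so what I need most is a longer look.

First I will get ethical approval for six continuous minutes, since this is stressful. I will suspend each mouse by the tail from a fixed support, film it with its belly toward the camera, and stop if it shows distress. I won't substitute several short lifts. Fatigue is an untested explanation for the closure, but if it is right, rests could erase the sign.

Before opening the videos, I will have them coded and settle my scoring rules. I plan to take a frame every ten seconds, discard those with twisting or climbing, and measure the angle between lines from the tail base to each heel. That rule is sensible but unvalidated. I want degrees because a clasping grade could miss partial narrowing.

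Each mouse then gets one average for 1–2 minutes and another for 4–5 minutes. I will compare groups in both windows, counting animals as my replicates and making the later angle primary. Late minus early will describe how far each mouse closes.

Our healthy littermates will supply the normal range and the variance for planning numbers. If many of them close too, I need to examine the setup and strain. The timing comes from one demyelinating model at one age and may not carry over to diabetes, so I will plot every minute.

Closure could have causes besides neuropathy, so I will follow up with rotarod and nerve conduction. If the legs stay apart, I will report that with the duration, without ruling out present or future nerve damage.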